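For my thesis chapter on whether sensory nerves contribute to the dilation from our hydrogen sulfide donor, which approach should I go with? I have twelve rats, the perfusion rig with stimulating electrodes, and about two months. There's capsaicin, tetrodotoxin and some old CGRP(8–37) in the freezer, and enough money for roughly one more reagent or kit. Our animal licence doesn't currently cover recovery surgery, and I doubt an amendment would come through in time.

Use CGRP receptor blockade in the perfused bed, backed by acute capsaicin desensitization. That gives two independent tests without recovery surgery. I'd spend the money on olcegepant (BIBN4096), since old CGRP(8-37) may have degraded.

Use two rats to establish doses and check that the donor response repeats. Perfuse at 5 mL/min with guanethidine (5 µM) to silence sympathetic nerves and enough methoxamine for steady tone. Stimulate at 2 to 8 Hz with 1 ms pulses for 30 seconds, and confirm once that tetrodotoxin (0.3 to 1 µM) abolishes the dilation. Don't use tetrodotoxin as your main test, because terminals can release CGRP without action potentials.

Give five rats a donor curve before and after capsaicin (1 µM for 20 minutes, then 30 to 45 minutes of washout). Nerve-evoked dilation should disappear while acetylcholine and nitroprusside responses remain. In the other five, run the same protocol with vehicle as your time control, then add olcegepant (1 µM for 30 minutes) and run a third curve, confirming that it blocks nerve-evoked dilation. Check in the pilots that three curves are reproducible, match tone throughout, and alternate groups across days.

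Capsaicin can also suppress endothelial NO, which H2S dilation may partly need, while prostanoids keep acetylcholine looking normal. If you can borrow indomethacin, check for this by finishing both groups with 100 nM acetylcholine in 70 mM KCl (replacing sodium) plus 10 µM indomethacin. Weaker relaxation after capsaicin, with nitroprusside preserved, points to NO loss.

If both treatments reduce the dilation, you have good evidence for sensory CGRP, with olcegepant the safer estimate of its share. If only capsaicin works, call the response capsaicin-sensitive, since NO loss or another transmitter could explain it. If neither works despite good positive controls, a major nerve contribution is unlikely, though five per group could miss a small one.

If your CGRP(8-37) still blocks nerve-evoked dilation at 1 µM in the first pilot and you have enough, use it and buy HC-030031 instead to test TRPA1, the likely upstream target. I'd skip a CGRP kit, because effluent is dilute and release alone doesn't show a contribution to dilation. If donor responses fade on repetition, run one curve per bed and keep just CGRP blockade versus vehicle.

Make the donor fresh, keep it capped and inject it close to the cannula, since bubbling strips out H2S.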